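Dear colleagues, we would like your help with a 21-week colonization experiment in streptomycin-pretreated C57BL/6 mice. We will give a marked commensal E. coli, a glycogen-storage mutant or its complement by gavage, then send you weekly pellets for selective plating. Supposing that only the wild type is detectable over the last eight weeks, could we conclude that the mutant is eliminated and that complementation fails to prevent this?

Thank you for the outline. You would be establishing absence through an indirect consequence of presence. Wherever detection takes an additional step, cases that fail only that step look like true negatives. T cell screens illustrate this: a receptor can recognize normal cells yet elicit almost no TNFα, probably because making that cytokine takes more stimulation than other responses do.

Your additional step is passage into feces at detectable levels. Those plates would establish shorter shedding, but could overstate the mutant's loss and conceal rescue.

Eight negative weeks are compatible with continued carriage, sometimes at 10 to 100 times the fecal detection limit. A complement that has disappeared from pellets can even resemble the wild type inside the gut. We don't know why, or how often this holds beyond the one background examined. Please retain all mice to week 21. Send a last pellet from each, with the contents of its proximal small intestine, ileum, cecum and colon in separate preweighed tubes, using clean instruments for each. We will supply counts and detection limits so that you can judge persistence and complementation region by region.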